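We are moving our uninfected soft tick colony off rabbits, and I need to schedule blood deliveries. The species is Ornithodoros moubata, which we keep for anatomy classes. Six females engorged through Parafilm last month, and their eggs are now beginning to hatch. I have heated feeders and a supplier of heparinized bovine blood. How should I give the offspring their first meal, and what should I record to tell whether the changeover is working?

Leave the hatchlings in the incubator until they become nymphs, then use your ordinary Parafilm feeders.

The first meal is an obstacle when a species has larvae that need blood but do not readily take it through a membrane. That happens in *O. tholozani*, whose tiny larvae are instead immersed in blood overnight at 35°C. Your ticks are *O. moubata*, whose larvae moult on their yolk reserves without feeding. There is no larval meal to provide, and putting them in blood would only add handling and risk.

Note the moulting date for each batch, and let the new nymphs harden before offering food. Time the delivery so that the blood is under a week old on feeding day. Warm it to 37°C, check the film for leaks, and allow small groups about an hour to feed. Return engorged nymphs to the incubator, and give the rest another opportunity the following week.

Record feeding and deaths as proportions of all nymphs offered blood, and moulting as a proportion of those that fed.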